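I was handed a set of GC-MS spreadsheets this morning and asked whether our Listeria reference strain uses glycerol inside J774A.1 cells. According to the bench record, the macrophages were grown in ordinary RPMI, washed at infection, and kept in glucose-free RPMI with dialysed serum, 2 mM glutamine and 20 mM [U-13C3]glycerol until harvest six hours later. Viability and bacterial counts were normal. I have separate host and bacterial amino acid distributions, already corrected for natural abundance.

Could the medium have hidden glycerol use? That can happen when glucose stays in during labelling, since even 2.5 mM can leave both host and bacteria unlabelled. These cells were washed and spent all six hours without it, so the concern does not apply.

I will analyse the files as usual. For each amino acid, percentage excess is 100 × Σ(i × fᵢ)/n, with fᵢ the fraction carrying i labelled carbons out of n. If bacterial values clearly exceed host values, particularly in aspartate, I will report that direct use is likely.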